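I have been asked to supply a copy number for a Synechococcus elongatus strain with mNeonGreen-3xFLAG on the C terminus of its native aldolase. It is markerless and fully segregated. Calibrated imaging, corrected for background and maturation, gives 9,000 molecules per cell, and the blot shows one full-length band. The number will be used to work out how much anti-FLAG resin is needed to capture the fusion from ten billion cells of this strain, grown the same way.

Before multiplying, I should be clear about which cells the number has to describe. This tag tends to lower protein abundance in S. elongatus, so when a fusion count stands in for the wild type, I divide it by the tagged-to-wild-type ratio. Lacking a measurement, I would tentatively take that ratio as one half.

Here, though, the cells going into the lysate are the same strain that was imaged, and the resin binds the fusion itself. Whatever the tag has done to abundance is already included in the 9,000. Doubling would budget for protein that is not in the tube. The blot also gives me no reason to think free fluorophore is padding the count.

I will use the measurement as it stands. Multiplying 9,000 by ten billion gives 9 × 10^13 molecules, and dividing by Avogadro's number gives about 150 picomoles. I will size the resin for that amount from its stated binding capacity, with the usual excess, and record the figure as fusion copies in this strain.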